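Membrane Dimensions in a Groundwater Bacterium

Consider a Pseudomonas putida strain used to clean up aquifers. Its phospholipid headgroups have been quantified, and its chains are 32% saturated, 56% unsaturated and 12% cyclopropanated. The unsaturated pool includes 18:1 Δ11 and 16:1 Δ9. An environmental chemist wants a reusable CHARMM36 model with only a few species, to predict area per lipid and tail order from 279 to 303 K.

The fluidity of an extract depends both on how many chains are kinked and on how varied those chains are. Retaining only the leading native species can reduce both, leaving a model too thick and ordered at low temperature.

First preserve the class totals along with the headgroups. Calculate each chain class as Σxᵢnᵢ/ΣxᵢNᵢ, with xᵢ the mole fraction, nᵢ the lipid's chains in that class and Nᵢ all its chains. Among two-chain lipids, 32% saturation allows 64% to carry one saturated chain. The other 36% must carry none.

Correct totals do not restore variety, however. Represent the unsaturated pool with oleoyl, 18:1 Δ9, whose kink lies nearer mid-chain than that of native Δ11 and hinders packing more. Use cy17:0 cis-9,10 for the cyclopropanes.

Experience with this substitution is mixed, so test it against a full-composition simulation. Compare area, thickness and trans dihedral fraction at several temperatures, with microsecond replicates at 279 K. Curvature at the cold end indicates ordering. Even good structural agreement does not validate permeability, compressibility or lipid sorting around proteins.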